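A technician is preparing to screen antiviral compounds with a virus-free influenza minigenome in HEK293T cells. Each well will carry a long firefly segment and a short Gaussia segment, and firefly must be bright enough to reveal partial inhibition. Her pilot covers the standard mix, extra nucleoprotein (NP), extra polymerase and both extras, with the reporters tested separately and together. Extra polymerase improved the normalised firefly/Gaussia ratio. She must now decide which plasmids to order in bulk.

**Does that ratio justify ordering only polymerase plasmids?**

No. Extra polymerase without NP can raise the normalised ratio while dimming both reporters, especially firefly, leaving less room to detect inhibition.

**What should decide the order?**

Divide each condition's raw firefly by baseline firefly, using wells containing both reporters. Choose a mix that reproducibly exceeds one and stays well above background.

**Which mix is likeliest to qualify?**

Expect polymerase and NP raised together, even if NP alone did nothing. Evidence is limited, so let her raw pilot readings decide.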